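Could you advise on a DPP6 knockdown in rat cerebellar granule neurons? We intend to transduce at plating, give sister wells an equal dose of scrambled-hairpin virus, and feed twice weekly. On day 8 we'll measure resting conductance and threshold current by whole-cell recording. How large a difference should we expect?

The virus itself is the usual suspect, but your dose-matched control accounts for its effects.

I'm more interested in your taking one reading from something still developing. Under a fixed deadline, late responders are indistinguishable from nonresponders. Behavioural researchers meet this when rats press two levers indiscriminately in early nicotine training and are written off, although some would later favour the drug lever.

Day 8 could write off your hairpin too, so I suspect you'll see less than its eventual effect. Mouse granule neurons are still changing electrically at 8–10 days, and DPP6 knockdown shifts conductance much more once they stabilise near two weeks, probably as they mature. Sister controls cannot make up that shortfall. In mouse I'd record at days 14–18, but I can't promise that timing, or a size, for rat.

Pilot both groups at about days 10, 14 and 18. Look for strong repetitive firing in controls and a plateau in resting potential and input resistance, extending the series if necessary. Fix your main recording window on that plateau.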